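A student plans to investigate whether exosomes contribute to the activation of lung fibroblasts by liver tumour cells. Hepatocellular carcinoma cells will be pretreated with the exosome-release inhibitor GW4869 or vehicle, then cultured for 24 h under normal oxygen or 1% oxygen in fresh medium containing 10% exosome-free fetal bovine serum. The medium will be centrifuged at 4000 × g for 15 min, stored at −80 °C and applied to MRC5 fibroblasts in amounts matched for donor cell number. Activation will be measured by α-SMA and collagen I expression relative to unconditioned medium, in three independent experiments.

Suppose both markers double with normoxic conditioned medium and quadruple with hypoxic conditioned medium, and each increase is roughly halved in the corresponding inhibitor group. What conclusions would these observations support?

Let's imagine we credit exosomes and turn out to be wrong. Which step could have fooled us while the controls looked fine?

We might first suspect that GW4869 reached the fibroblasts and suppressed them directly. But it was a pretreatment, followed by fresh medium. Enough would have to persist through that change to halve the response, which is unlikely with ordinary washing. Matching donor cell number likewise makes simple cell loss a poor explanation.

Next we look at what we transferred. A 4000 × g spin removes cells and debris but leaves exosomes, cytokines and metabolites together. GW4869 inhibits neutral sphingomyelinase, so it could also change the release of soluble activators such as TGF-β, and the vehicle control would not reveal that. To erase the exosome interpretation, though, that side effect would have to explain essentially the whole reduction in both oxygen conditions. It is possible, but reduced exosome release is the more direct explanation.

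Now let's put numbers on it, with unconditioned medium at 1. Normoxic medium gives 2, falling to about 1.5 with inhibitor, and hypoxic medium gives 4, falling to about 2.5. The inhibitor removes 0.5 in one case and 1.5 in the other. The sensitive component is therefore larger under hypoxia, but its share stays at about half, because the remaining activity also triples.

We can conclude that these tumour cells release factors that activate MRC5 fibroblasts, that hypoxia strengthens this activity, and that the inhibition supports an exosome contribution under both conditions. We cannot say that exosomes account for exactly half, that hypoxia acts selectively through them, or whether it changes their number or cargo. The remainder could reflect soluble factors or incomplete inhibition, particularly after washout. Vesicle depletion and add-back would confirm the attribution, but a partial exosome contribution is a reasonable reading of these results.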